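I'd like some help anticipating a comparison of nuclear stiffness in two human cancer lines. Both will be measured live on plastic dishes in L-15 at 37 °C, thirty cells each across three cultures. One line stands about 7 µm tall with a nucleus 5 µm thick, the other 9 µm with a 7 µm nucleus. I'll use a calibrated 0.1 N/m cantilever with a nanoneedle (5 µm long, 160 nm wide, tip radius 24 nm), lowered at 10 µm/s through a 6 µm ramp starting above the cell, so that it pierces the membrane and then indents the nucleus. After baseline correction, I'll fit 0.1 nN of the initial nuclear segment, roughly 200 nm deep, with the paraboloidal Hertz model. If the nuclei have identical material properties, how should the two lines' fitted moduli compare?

The detail that stands out is the different thickness over a rigid dish, because a thinner sample can appear stiffer when the support confines its deformation. The size of that effect depends on the contact radius relative to the thickness. Here the Hertz contact radius is roughly the square root of 24 nm times 200 nm, or 70 nm, against nuclei 5,000 and 7,000 nm thick. The leading correction is about the size of that ratio, so even with the nuclei resting directly on plastic, the moduli would be inflated by roughly 1.5% and 1%. A difference of about half a percent will disappear in the scatter among thirty cells.

The paraboloid is only an approximation at a depth well beyond the tip radius, but both lines share the same probe and fitting window, so that does not separate them. Each nucleus also lies within about 2 µm of the cell's top, well within the needle's reach.

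The two lines should give essentially the same fitted modulus, with no thickness correction needed.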